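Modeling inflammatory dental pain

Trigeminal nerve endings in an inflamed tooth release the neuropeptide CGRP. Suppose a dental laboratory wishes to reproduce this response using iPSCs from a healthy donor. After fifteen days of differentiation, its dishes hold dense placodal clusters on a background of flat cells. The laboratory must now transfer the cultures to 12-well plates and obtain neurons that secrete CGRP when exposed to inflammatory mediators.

Both cell populations should be transferred. Selecting only the clusters is tempting, but their flat neighbors appear to maintain peptidergic identity, and neurons raised without them stop making CGRP. The entire culture is therefore dissociated with Accutase and seeded on Matrigel at 200,000 cells/cm², or 760,000 per 3.8 cm² well, in maturation medium containing 2 µM forskolin. Because experience with this approach is limited, each line should be checked from day 55 by comparing stimulated release with vehicle release at equal forskolin concentrations.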